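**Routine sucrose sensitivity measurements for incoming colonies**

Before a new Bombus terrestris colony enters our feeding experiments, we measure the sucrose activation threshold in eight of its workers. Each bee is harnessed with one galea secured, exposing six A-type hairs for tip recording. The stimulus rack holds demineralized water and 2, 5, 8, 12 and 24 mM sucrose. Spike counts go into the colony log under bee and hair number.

Each logged count combines sugar-evoked and water-evoked spikes, which sorting cannot untangle. Hairs 4–6 from the tip contribute more water spikes.

1. Confirm this beforehand with water on all six, because supporting evidence is limited.
2. Record hairs 1–3 in every worker, because they carry less background.
3. Omit any logged counts from 4–6. Solutes suppress water firing, so blank subtraction or an additive position term would overcorrect, hiding weak sugar responses.
4. Log the lowest concentration significantly above water after multiplicity correction, since even quieter hairs can fire without sugar.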